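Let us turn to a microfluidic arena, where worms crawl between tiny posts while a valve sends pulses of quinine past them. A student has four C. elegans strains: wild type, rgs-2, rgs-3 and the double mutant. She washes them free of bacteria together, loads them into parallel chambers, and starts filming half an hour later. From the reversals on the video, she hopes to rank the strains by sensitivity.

Her comparison sounds fair, since everyone waited equally long. But the wash started a process that these strains complete at different times. Each mutant initially responds poorly and later becomes hypersensitive. The singles get there in about half an hour, and the double in three quarters of an hour to an hour. She could rank the double last just before it overtakes wild type.

What should she do? She should count from the wash and film separate groups at 10, 30, 45 and 60 minutes, always with all four strains. She needs buffer pulses, weak pulses to uncover overreaction, and strong pulses to uncover failure, starting with 1 and 10 mM. For each dose and time, she subtracts the fraction reversing in the wild-type chamber, because hungry wild-type worms also avoid less. Then she plots the differences and tests whether the genotype effect changes with time.

Remember that these timings have narrow support and may shift in a chip. If her curves are still ascending at an hour, she goes longer.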